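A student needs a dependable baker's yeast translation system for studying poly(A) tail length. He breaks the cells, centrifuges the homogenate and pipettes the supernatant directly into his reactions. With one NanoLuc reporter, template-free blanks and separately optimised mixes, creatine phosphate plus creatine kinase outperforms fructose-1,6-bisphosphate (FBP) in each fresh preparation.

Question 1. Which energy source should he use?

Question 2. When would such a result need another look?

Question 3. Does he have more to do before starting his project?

**Answer 1.** He should use creatine phosphate with creatine kinase, which has repeatedly won a fair comparison.

**Answer 2.** It would need revisiting if the extract had undergone dialysis or gel filtration. Those treatments probably strip out small molecules that glycolysis requires to draw energy from FBP. The remedy then is to compare again in untreated extract, since replacing NAD and phosphate does not seem sufficient.

**Answer 3.** No. He uses the supernatant directly, with its small molecules still present, so desalting cannot explain FBP's weaker showing. He can begin his poly(A) experiments.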